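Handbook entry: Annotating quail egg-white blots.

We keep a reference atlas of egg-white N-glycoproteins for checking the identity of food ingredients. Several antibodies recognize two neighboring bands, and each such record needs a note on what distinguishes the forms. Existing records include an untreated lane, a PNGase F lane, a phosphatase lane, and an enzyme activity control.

1. Add a combined digest before writing "not phosphorylation," because pairs that resist each enzyme can merge with both. An activity control cannot exclude shielded phosphate or a masked shift.
2. Denature, add nonionic detergent, and apply PNGase F to remove those possible obstacles.
3. Incubate half with phosphatase and cofactors, and half without the enzyme, so that only dephosphorylation differs.
4. Blot them together. Record probable phosphorylation if phosphatase merges the pair and preserves total signal. Test each protein, since evidence on how widely this applies is thin.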